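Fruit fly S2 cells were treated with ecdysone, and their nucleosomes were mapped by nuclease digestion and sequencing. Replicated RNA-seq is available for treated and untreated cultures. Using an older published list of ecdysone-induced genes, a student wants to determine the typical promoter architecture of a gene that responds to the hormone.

Listed genes were selected under other conditions, so only a proportion p respond here. Consequently, mean occupancy equals p × (responder occupancy) + (1 − p) × (nonresponder occupancy). A strong feature in the second term appears in the mean even when responders lack it.

Isolating the first term requires retesting induction. Calculate each gene's normalised treated-to-untreated RNA ratio, confirm those reaching roughly twofold, and leave faint genes undecided. Plot all, confirmed and unconfirmed genes separately. Take the architecture from confirmed genes, checking that it holds at nearby cutoffs.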